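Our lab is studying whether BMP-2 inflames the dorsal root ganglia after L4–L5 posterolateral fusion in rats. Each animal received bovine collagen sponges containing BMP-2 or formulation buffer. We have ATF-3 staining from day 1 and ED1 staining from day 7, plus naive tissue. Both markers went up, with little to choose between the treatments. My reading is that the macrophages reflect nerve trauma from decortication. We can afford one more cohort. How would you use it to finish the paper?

Spend it on three concurrent arms: decortication with no implant, buffer sponge, and BMP-2 sponge, all with the same exposure. The implant-free arm is the essential one. Every operated rat so far received collagen, and buffer-soaked collagen can draw macrophages into ganglia and spinal nerves it probably does not contact. Surgery by itself can produce just as much ATF-3 with a smaller infiltrate, so the two markers rising together does not establish your reading.

Harvest near days 1, 3 and 7 for ATF-3, inflammatory transcripts and macrophages. Score ED1-positive cells per area in ganglion and nerve, since bulk CD68 mRNA may be too insensitive.

For each readout, calculate implant-free minus naive for surgery, buffer sponge minus implant-free for the implant, and BMP-2 sponge minus buffer sponge for the drug. If the implant adds ED1 cells without adding ATF-3, drop trauma as the sole cause.

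Existing evidence is slim and covers one product, so measure the size for yours. Check pain timing and inflammatory genes before describing these macrophages as damaging, because they may be doing repair work.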